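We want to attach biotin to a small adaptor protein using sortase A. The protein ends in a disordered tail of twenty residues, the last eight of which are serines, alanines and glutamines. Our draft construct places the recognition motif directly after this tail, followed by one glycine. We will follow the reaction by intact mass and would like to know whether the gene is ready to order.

Product forms only after the motif enters the enzyme's binding pocket, so conversion depends on both the motif's exposure and its neighbors. A cluster of aspartates and glutamates immediately before it can slow ligation even in a flexible tail, which would call for a glycine spacer. Here the last eight residues are uncharged, and twenty disordered residues separate the motif from the fold. It follows that neither acidity nor crowding calls for a spacer. Order the direct fusion as drafted, and run the usual pilot, sampling until product levels off.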